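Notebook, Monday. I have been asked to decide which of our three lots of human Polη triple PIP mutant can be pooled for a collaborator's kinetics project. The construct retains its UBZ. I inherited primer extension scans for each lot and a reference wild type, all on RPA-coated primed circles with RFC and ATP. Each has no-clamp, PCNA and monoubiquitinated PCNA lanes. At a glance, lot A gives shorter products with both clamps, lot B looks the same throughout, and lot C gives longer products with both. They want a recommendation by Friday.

On this substrate, Polη with no PIP boxes extends less with either clamp than it does with none. Clamp loading seems to make the primer end harder to reach, and the internal boxes, PIP1 and PIP3, are what overcome that. The UBZ cannot provide stimulation unless some PIP box remains. If I picked the lot that ignores PCNA, or took stimulation for UBZ rescue, I could discard our best protein and spoil the pool.

First, I will check the reaction records. I want conditions near 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, since different proportions might change the inhibition.

Second, I will measure the fraction of each lane's signal beyond one fixed product length. The scans must be unsaturated, with enough no-clamp product for a decrease to show.

Third, I will compare each no-clamp value with the reference. That is my measure of catalytic activity, because a weak clamp lane cannot tell me that an enzyme is damaged.

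Fourth, I will divide each clamp value by the same lot's no-clamp value. Wild type run with the same reagents must give ratios above one, or I cannot be confident that loading worked.

Fifth, I will sort the lots. A qualifies if its basal activity is normal and both ratios are below one. B waits for a repeat with confirmed loading and an unsaturated signal. C stays out while I check for a mislabeled tube or contaminating polymerase.

Finally, I will repeat A with and without RFC to see whether its decrease depends on loading. The evidence for this pattern is limited and qualitative, so any numerical cutoff must come from our own replicates of verified protein.

My provisional recommendation is to send A alone and pool nothing yet. I will tell the collaborator to expect inhibition by both clamps under these conditions.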